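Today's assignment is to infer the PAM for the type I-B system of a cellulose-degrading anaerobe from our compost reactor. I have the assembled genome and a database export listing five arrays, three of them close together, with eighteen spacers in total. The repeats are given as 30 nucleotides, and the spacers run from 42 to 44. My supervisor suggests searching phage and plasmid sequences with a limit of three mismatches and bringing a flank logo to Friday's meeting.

Spacers of 42 to 44 nucleotides are rather long for type I-B, and these arrays average fewer than four each. In such small arrays, decayed first and last repeats may lead the software to shorten the consensus and count the rest as spacer.

If k bases are misassigned, a true target picks up about 0.75k mismatches. Seven would add about five, exceeding our limit. If they sit at the 5′ end, my upstream window would also move seven bases away, leaving the PAM inside the supposed protospacer. A longer window would not help, so I will settle the boundaries first.

1. I will pull out each array with its surrounding DNA, sort by repeat family, and establish direction from transcription data or a characterized related repeat.

2. The decisive step is to pile up the distinct spacers from their 5′ ends, and again from their 3′ ends, recording the frequency of the commonest base in each column. A terminal stretch of almost identical columns suggests repeat sequence, and the point where agreement collapses gives k. One conserved base could be chance or acquisition bias.

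3. I will give any such stretch back to the adjoining repeat, extending the outermost copy equally even if it diverges. Internal repeats must agree with each other and any characterized relative. If spacer ends vary and repeats are full length, the calls stand.

4. I will align the gaps between the three neighboring arrays to find overlooked degenerate repeats and their spacers.

5. I will search with the corrected set, exclude CRISPR arrays, and extend hits to full length before applying the limit. Then I will take ten bases per side from the spacer-matching strand, remove redundancy and plot both flanks.

Several independent spacers should support a motif directly against the 5′ end. Mismatches bunched at one end would send me back to the boundaries, while a 3′ motif would make me question orientation. Friday's slide will say that an interference assay is still needed.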